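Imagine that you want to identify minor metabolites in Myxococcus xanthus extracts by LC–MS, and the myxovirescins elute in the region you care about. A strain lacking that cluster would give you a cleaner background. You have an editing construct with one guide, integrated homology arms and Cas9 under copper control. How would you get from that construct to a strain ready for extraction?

Your clean extract comes from a deletion colony, and finding one depends partly on induction. Long, mild induction leaves some guides looking useless even though a brief dose far above the growth limit gets deletions from them. So before abandoning yours, grow cells without copper, give them 200 µM for about four hours, and spread plenty of copper-free plates. Test a few hundred colonies by PCR. If rescue occurs, expect one or two deletions per hundred, a rough figure with little evidence behind it. Extract a confirmed mutant, or, if plentiful survivors include none, switch guides.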